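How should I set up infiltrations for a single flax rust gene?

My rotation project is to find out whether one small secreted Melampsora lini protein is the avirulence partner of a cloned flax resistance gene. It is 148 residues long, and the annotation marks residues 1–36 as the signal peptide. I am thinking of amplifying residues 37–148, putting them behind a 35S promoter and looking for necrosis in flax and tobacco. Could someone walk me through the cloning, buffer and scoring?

Best answer: Amplify the whole coding sequence, because residues 37–148 alone cannot give you a trustworthy negative. In both of your hosts, a true rust effector can cause strong necrosis at full length and little or none with its predicted signal peptide taken off. Keep your planned construct as well, since in flax the reverse also occurs, with an effector responding only once the peptide is gone.

Your annotation deserves attention, as most signal peptides run to about 15–30 residues. A cut at 36 might remove something the mature protein needs, or the shortened product might accumulate poorly. Full length helps in either case.

1. Make the full-length construct, 1–148, and the predicted mature form, 37–148.

2. Add versions lacking the first 20, 26 and 32 residues. Such intermediate cuts can give strong necrosis in tobacco where the predicted mature form gives none, although vector differences may account for some of that contrast. Run a second predictor and include its boundary too.

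3. Put an in-frame start codon on every truncation, keep the stop codon, and clone everything into the same 35S vector.

4. Resuspend each Agrobacterium culture at OD600 1.0 in 10 mM MgCl2, 10 mM MES pH 5.6 and 200 μM acetosyringone.

5. Infiltrate flax with and without the resistance gene, and score after 8–10 days.

6. For tobacco, combine each effector culture 1:1 with the resistance-gene culture, include patches with each partner alone, and score after 5 days.

7. If one truncation is inactive while others work, infiltrate it beside the nearest active construct. A difference that persists points to the truncation, so carry on with the active version.

Order primers for the entire set now, and count your protein as recognised if any member gives necrosis that depends on the resistance gene.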